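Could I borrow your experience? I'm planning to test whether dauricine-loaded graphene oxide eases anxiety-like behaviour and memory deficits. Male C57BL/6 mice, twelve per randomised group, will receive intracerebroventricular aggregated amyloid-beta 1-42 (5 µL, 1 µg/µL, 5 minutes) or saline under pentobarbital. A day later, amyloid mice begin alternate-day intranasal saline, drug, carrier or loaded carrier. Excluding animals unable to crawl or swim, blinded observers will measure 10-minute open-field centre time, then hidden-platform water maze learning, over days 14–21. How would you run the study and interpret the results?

Both readouts depend on movement, so my first thought is whether the injection could leave mice sluggish enough to look anxious or forgetful. That would need a lasting impairment that differed between groups. But all five groups get the same anaesthetic, needle and volume, they have two weeks to recover, and animals unable to crawl or swim are excluded. With randomisation, the procedure has no plausible way to favour one treatment, so I'm comfortable with it.

I'd balance surgery days and testing order across groups, keep the open field first, and report exclusions, distance and swim speed as usual. I'd analyse maze learning with the mouse as the repeated unit and finish with a probe trial.

If the model takes, amyloid mice given saline should show less centre time and slower learning than the saline-injected controls. So run it as planned. Improvement with loaded carrier over both saline and empty carrier would support reduced anxiety-like behaviour and better spatial learning, and beating dose-matched free dauricine would show that the formulation adds benefit.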